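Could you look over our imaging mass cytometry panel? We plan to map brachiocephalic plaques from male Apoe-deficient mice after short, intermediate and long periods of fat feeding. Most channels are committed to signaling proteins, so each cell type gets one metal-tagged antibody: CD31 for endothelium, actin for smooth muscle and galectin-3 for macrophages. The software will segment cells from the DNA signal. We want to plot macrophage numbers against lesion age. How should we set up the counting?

Free a channel for CD68, even if it costs you a signaling protein. Galectin-3 (Mac-2) misses some CD68-positive cells in early plaques and most of them in advanced mouse plaques. Your software would drop a growing share of cells along the time axis, which could flatten a rise or turn it into a fall. Reading the antibody by mass still leaves you counting only cells that carry its target.

Validate both antibodies on your instrument with matched IgG controls. Acquire whole plaque cross sections, three to five per mouse, and score each nucleated cell for both markers. Then draw two curves, one for CD68 content and one for double-positive cells divided by all CD68-positive cells. Compare each across feeding periods, including the shortest, where the gap is smaller but may still matter.

Use your actin channel to look for overlap with CD68, which smooth muscle cells can acquire. They can also lose actin, so only lineage tracing would establish origin. Label the main axis "CD68-positive cells" and put the galectin-3-positive fraction beside it.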